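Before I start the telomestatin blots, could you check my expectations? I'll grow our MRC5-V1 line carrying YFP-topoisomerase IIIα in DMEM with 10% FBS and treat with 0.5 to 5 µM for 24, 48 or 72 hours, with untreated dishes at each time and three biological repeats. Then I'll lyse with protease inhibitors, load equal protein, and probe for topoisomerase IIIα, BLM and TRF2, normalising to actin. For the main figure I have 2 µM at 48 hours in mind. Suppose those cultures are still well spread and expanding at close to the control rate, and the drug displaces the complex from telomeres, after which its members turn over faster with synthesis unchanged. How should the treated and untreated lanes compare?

An actin-normalised blot works best for readily extracted proteins from comparably healthy cells, so it is worth asking whether your samples meet both conditions. Prolonged telomestatin exposure can cause apoptosis, and caspases can cleave proteins such as BLM. However, to halve a band through death alone, something like half the harvested material would have to come from dying cells. That does not fit well-spread cultures expanding at nearly the control rate. It could matter at 5 µM and 72 hours, where cleaved PARP would be informative, but it is unlikely at your chosen condition. Near-normal growth also argues against BLM falling simply because cells have left the cycle.

Extraction is the other assumption, because these proteins are partly held on chromatin and in nuclear bodies, whereas actin is easily recovered. With very mild lysis, displacement could make them more soluble and partly hide their loss. That would require a large share to remain in the control pellet, which is unlikely with ordinary SDS-containing lysis and sonication. The YFP fusion does not change the logic either: whatever promoter drives it, unchanged synthesis and faster degradation mean less protein. Your protease inhibitors only prevent further loss after lysis.

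At 2 µM and 48 hours, you should therefore see weaker topoisomerase IIIα, BLM and TRF2 bands than in the time-matched untreated lane, with actin essentially unchanged. The topoisomerase antibody should show both the endogenous protein at roughly 110 kDa and the fusion at roughly 140 kDa, and I would expect both to fall, though you should quantify them separately. The three proteins need not drop equally, since that depends on their half-lives and how much of each pool is affected. As a rough guide, doubling a protein's overall degradation rate would bring its band towards half the control level. Your choice for the main figure is sensible.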